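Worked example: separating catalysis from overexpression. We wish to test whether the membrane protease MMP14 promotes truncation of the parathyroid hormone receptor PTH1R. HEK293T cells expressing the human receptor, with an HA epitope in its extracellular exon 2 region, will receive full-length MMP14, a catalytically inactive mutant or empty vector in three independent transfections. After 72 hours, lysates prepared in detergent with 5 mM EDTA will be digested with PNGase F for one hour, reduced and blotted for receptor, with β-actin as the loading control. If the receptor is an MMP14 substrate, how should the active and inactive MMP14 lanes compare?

Let's start with what a cut would look like. The receptor's extracellular domain is held together by disulfides, so a clipped piece can stay attached. Reduction releases it, and PNGase F collapses the glycan smear, leaving a full-length band at roughly 60 to 65 kDa. A cut in the exposed exon 2 loop would remove roughly 4 to 9 kDa, which we can resolve.

Now, what differs between our lanes besides catalysis in living cells? Only one lysate contains extra active protease, so cleavage during the hour of deglycosylation wouldn't cancel. But MMP14 needs zinc and calcium, and 5 mM EDTA far exceeds what a lysate supplies, so little cutting should occur in the tube. The burden of expressing another membrane protein is reasonably matched by the inactive mutant, and comparing truncated with full-length receptor within each lane handles transfection differences that actin can't see.

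Could the HA tag create the site? That wouldn't cancel either, because only active enzyme would exploit it. However, the tag would have to supply most of the cleavage to mislead us. Its sequence, YPYDVPDYA, is a poor match for the usual MMP preference, and it sits in a loop that is already flexible and exposed, so that is unlikely. Its position matters more for detection: a cut upstream leaves HA on the shortened receptor, whereas a cut downstream makes that product invisible to anti-HA. An antibody to the receptor's C-terminus would see either.

So, if PTH1R is a substrate, we expect the active MMP14 lane to show less full-length receptor and a larger share of a slightly smaller band, provided the product retains the epitope. The inactive lane should resemble empty vector, with mostly full-length receptor and perhaps some basal truncation by endogenous proteases. That difference would show that MMP14 promotes truncation through its catalytic activity.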